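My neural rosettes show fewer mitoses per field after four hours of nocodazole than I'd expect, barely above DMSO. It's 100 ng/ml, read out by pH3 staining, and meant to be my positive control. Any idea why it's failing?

My first suspicion is that you're washing the arrested cells away, since they round up and detach easily. Add an equal volume of 8% paraformaldehyde straight to the medium and wash gently. Spinning down and staining the medium from a spare well will tell you quickly.

Otherwise, the block may be incomplete. Look at your existing DAPI images, because anaphases or telophases mean cells are escaping. If so, try a fresh aliquot at 100, 200 and 400 ng/ml.

Nocodazole also impairs the apical nuclear migration that precedes mitosis, so four hours may yield little accumulation in rosettes. If the block looks complete, try six to eight hours. Score pH3 as a percentage of rosette nuclei, including those away from the lumen, since counts per field vary with rosette size.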